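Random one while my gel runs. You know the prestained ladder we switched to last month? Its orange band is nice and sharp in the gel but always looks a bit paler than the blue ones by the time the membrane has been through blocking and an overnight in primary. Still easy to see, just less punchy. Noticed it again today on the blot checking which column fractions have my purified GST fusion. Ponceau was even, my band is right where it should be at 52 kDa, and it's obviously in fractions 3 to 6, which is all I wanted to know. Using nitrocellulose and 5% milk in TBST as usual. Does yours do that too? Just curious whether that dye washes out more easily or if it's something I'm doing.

It's very unlikely to be anything you're doing. The coloured reference bands in prestained ladders commonly fade differently from the blue ones. The dyes are covalently attached, so it's probably a little ladder protein leaving the membrane or the dye dulling overnight, and orange has less contrast against white to begin with.

With even Ponceau and your fusion at 52 kDa, there's nothing to fix, so carry on with fractions 3 to 6. If you ever want a lasting marker, tick the band with a pencil after transfer.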